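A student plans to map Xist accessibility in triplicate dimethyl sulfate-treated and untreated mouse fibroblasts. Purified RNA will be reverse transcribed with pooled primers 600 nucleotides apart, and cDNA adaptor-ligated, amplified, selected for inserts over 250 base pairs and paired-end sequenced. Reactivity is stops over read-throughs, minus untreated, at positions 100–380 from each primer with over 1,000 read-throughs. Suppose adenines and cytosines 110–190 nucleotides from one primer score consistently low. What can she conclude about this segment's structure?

Stop-based probing was developed with primer extension products resolved on gels, where short and long cDNAs are all displayed. It relies on a cDNA that ends at a base being about as likely to be counted as one that continues past it. The question is whether this library preserves that property.

There is no fragmentation step here, so insert length is the distance from the primer to the stop. A methylated base 110–190 nucleotides from the primer yields an insert of roughly 110–190 base pairs, give or take the primer's length. Selection for inserts over 250 base pairs discards these molecules. Longer cDNAs that passed through the same bases are retained and counted as read-throughs. The numerator is therefore largely removed while the denominator survives.

Modest length bias from ligation or PCR would only distort the scale, but this segment lies 60–140 nucleotides below a deliberate cutoff. Size selection is imperfect, yet if, for illustration, a tenth of the short products leaked through, a true 2% stop rate would read as roughly 0.2%. Subtracting the untreated sample cannot restore missing molecules, because that library has lost its short products too. The requirement for 1,000 read-throughs offers no protection either, since the long inserts satisfy it, and each replicate will share the same loss.

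She can conclude nothing about this segment's structure, because it would score low whether paired, protein-bound or fully exposed. Plotting raw stops against distance for all primers should reveal a common trough below about 250 nucleotides. Those positions should be treated as missing data, leaving only about 250–380 usable, with caution near the cutoff. To measure the segment, she should remake the libraries retaining inserts down to comfortably below 100 base pairs, allowing for adaptor length when selecting, or add a primer that places it about 280–360 nucleotides away.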